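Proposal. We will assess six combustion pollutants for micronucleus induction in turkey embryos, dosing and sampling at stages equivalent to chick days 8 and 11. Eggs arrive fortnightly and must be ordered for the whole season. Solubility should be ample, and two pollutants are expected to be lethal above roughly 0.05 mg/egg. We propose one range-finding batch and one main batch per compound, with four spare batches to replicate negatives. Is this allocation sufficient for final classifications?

Review. For two compounds, the allocation assumes that a very small survivable dose is also an informative one. If subjects die at exposures below those that produce the endpoint, replication only reproduces the absence of a signal. Your spare batches could deliver two matching negatives for a real genotoxin and make the error look secure.

In chickens, a day-8 negative is unreliable when strong toxicity occurs below 1 mg/egg, and benzo[a]pyrene, itself a combustion product, is missed in this way. A single day-9 treatment can raise the tolerated dose between twofold and tenfold and bring such compounds to light. This is an unexplained observation on a handful of chemicals, so neither the gain nor the threshold can be assumed for turkeys.

I would reassign the four spare batches, giving two to each highly toxic pollutant in case it is negative. Use the first for range-finding at the equivalent of chick day 9, extending above 0.5 mg/egg. Use the second for at least three dose levels up to the new limit, each applied once, with controls and the original sampling stage. Allow up to 18 eggs per toxic dose, and none for repeated dosing, which has no demonstrated detection advantage in chickens. Also order enough to try benzo[a]pyrene at both stages, which should show whether the delay helps in turkeys.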